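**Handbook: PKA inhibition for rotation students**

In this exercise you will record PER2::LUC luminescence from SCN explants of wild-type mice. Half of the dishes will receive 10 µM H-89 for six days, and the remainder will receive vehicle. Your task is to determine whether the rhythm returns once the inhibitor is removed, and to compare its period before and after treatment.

Use a single washout. A second is needed for Bmal1−/− explants, which, on qualitative evidence, usually stay arrhythmic after their first wash from chronic H-89 or MDL-12,330A. This exercise uses only wild-type tissue, which recovers immediately.

1. Culture the slices on membrane inserts at 36 °C in 1.2 ml of recording medium containing 0.1 mM luciferin. Record five baseline days to obtain each slice's starting period.
2. Add H-89 or vehicle during a medium change, then leave the dishes alone so that handling does not disturb the rhythm. Expect gradual damping in the drug.
3. Lift every membrane into a new dish of fresh, drug-free medium. This leaves the treatment medium behind and gives both groups the same handling.
4. Record for five days, which provides several cycles to measure.
5. Fit and subtract the baseline so that drift does not distort the peaks, and average the peak-to-peak intervals.

End the run there, and report recovery and the change in period for treated slices alongside the vehicle controls.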